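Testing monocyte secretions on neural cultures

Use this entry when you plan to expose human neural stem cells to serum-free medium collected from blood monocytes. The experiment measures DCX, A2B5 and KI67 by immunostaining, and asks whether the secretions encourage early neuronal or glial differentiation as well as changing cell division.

1. Thaw cells below passage 10. In one embryonic stem cell-derived line, A2B5 stops responding by passages 20–30, although DCX still rises.
2. Use KnockOut DMEM/F-12 with 2% B27. That line's differentiation markers rise here but stay flat in Neurobasal/B27. KI67 drops in both, so it cannot validate your medium.
3. Treat for eight days against incubated cell-free medium, to isolate the monocytes' contribution.
4. For new lines or flat results, run both bases, including a known inducer to show that differentiation is detectable. Continue in whichever responds to conditioned medium.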